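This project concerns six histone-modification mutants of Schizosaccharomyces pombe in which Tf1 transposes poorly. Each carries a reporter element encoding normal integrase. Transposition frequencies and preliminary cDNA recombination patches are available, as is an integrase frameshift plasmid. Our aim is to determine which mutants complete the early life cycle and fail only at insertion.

The customary analysis accepts any mutant that recombines as well as the frameshift, but that standard is about a third too low. The frameshift eliminates integrase protein, whose noncatalytic contribution to recombination would persist in a host blocked only at insertion.

Our reference will therefore be three active-site substitutions, each checked for normal protein abundance and loss of integration. All strains will share a reporter and be scored in liquid culture as recombinants per viable cell, normalized to wild type. The substitutions' mean, B, should be near two-thirds, although the evidence for that figure is limited and our measurement will take precedence.

We will report each mutant's value R and the rough index R/B, and set a cutoff for R slightly below B using allele and replicate variation. A frameshift-level mutant will not be classed as integration-specific.

Passing strains must also retain more than half of normal Gag and integrase. We will blot their cDNA and test whether the frameshift element removes their extra recombination before naming them late-step candidates.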